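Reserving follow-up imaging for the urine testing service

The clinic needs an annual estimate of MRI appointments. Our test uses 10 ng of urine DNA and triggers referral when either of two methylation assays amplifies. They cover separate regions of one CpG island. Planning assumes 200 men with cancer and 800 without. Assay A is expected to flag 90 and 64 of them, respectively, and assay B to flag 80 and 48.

1. Calculate each group's independent yield as U = a + b − ab/N, where a and b are the assay counts and N is the group size. This gives 134 cancers and 108 noncancers. Start here because scarce, fragmented DNA gives the assays different molecules, so they often flag different men.

2. Apply M + 0.7(U − M), with M the larger count, because shared shedding creates some extra overlap. Expect about 121 cancer referrals.

3. Apply the same formula to men without cancer, because false positives accumulate and also need appointments. Expect about 95.

4. Reserve about 216 appointments, with contingency for the 242 implied by independence. Treating the assays as duplicates would provide only 154.

5. Pilot real urine before fixing the booking, because 0.7 has little evidence behind it and pairs vary widely. For each group, replace it with (C − M)/(U − M), using pilot counts and the observed combined count C. Bootstrap patients for a range.

6. Recheck the referral threshold, since forecast specificity is about 88%, against 92% for A alone.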